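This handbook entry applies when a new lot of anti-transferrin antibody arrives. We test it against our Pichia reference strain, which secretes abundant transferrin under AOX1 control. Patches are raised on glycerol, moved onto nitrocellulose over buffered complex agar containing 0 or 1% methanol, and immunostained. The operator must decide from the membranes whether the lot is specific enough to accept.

Color forms where secreted protein has accumulated for hours, so even slight uninduced output may saturate it.

1. Judge specificity against washed, identically developed empty-vector patches, because a strong secretor can look the same at 0 and 1%.
2. Keep methanol-free plates in another incubator and record their appearance, because evidence for this effect is limited and vapor could contribute.
3. If graded staining is required, use a weak secretor across 0–1%, sampling closely around 0.05–0.2%, because smaller doses cannot separate patches already saturated at zero.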